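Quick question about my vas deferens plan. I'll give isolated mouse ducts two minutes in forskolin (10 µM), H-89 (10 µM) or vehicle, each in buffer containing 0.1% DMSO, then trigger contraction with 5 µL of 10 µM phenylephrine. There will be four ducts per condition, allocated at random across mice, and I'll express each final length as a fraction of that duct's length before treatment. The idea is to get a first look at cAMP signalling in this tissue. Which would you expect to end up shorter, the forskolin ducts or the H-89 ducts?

My first thought is that the H-89 ducts will be shorter. Phenylephrine acts on α1 receptors to raise calcium and contract the muscle, including the longitudinal layers that shorten the duct. Forskolin raises cAMP, which opposes that contraction, largely through PKA. H-89 inhibits PKA, so it should remove whatever resting brake that pathway supplies.

What gives me pause is that H-89 isn't very selective at 10 µM. It can also inhibit Rho kinase, which helps sustain contraction, so those ducts might shorten less than your vehicle controls. Could that reverse your comparison, though? H-89 would have to suppress contraction more than forskolin does. Forskolin at 10 µM is a strong relaxing stimulus, and it is lipophilic and starts working quickly. Two minutes may not give either drug its full effect through that thick wall, but partial Rho kinase inhibition should leave much of the initial calcium-driven contraction intact. So I can see H-89 landing close to vehicle, or somewhat on the relaxed side, more easily than I can see it overtaking forskolin.

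The DMSO is matched, and dividing by starting length takes care of differences in dissection. With four ducts each, you could see a large forskolin effect, although a small difference between H-89 and vehicle would be hard to resolve.

I'd still expect the H-89 ducts to end up shorter, with the forskolin ducts staying nearest their original length.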